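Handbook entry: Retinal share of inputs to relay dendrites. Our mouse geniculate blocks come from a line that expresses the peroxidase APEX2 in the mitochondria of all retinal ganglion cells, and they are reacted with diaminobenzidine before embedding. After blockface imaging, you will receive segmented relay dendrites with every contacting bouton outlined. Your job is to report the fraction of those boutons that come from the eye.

In unlabeled tissue, counting large boutons with pale mitochondria can inflate this fraction, because interneuron dendritic terminals (F2 boutons) can look the same. Our retinal terminals carry reaction product that interneurons lack, so a direct count is sufficient.

1. Confirm that the reaction reached the full imaged depth, since poor penetration hides retinal terminals.
2. Score each bouton across consecutive sections, because one section can miss its mitochondria. If it has none, inspect those in its parent axon.
3. Accept labeled boutons of any size, because a size cutoff discards small retinal terminals.
4. Divide labeled boutons by all contacting boutons. The label establishes origin, so you need not search for incoming synapses or interneuron parents.
5. Report by branch order and dendrite type, because pooling can conceal large differences.

Labs disagree on how often F2 boutons look retinal. If you later move to unlabeled blocks, check this for your stain by scoring the mitochondria of confirmed interneuron terminals blind.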